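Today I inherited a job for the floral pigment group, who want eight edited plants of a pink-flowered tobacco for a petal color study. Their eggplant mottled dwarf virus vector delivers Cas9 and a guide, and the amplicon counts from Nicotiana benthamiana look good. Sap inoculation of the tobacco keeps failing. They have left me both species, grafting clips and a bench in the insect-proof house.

My instinct is to put tobacco on top, where it should draw in phloem sap. Yet tobacco underneath can give around three times the editing, probably through wider infection. I'll use it as rootstock, heal the N. benthamiana scion for a week, and then inoculate that scion. Support for this is slim, so I'll sequence the tobacco side shoots before culturing.

Infected cells seem to regenerate badly, so I'll halve the leaf frequency when planning. At 50%, eight edited plants would take about 32 regenerants, plus spares.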